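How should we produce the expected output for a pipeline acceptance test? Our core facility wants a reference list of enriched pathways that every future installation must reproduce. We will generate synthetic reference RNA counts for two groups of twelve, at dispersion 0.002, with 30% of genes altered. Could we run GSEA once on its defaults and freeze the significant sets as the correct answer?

You would be freezing false positives into your standard. Default GSEA permutes samples and scores genes by signal-to-noise. With synthetic dispersions of 0.01 or lower, it finds many "enriched" sets among randomly placed changes, even with twelve replicates a side.

Take the correct answer from the generator, by recording which sets, if any, receive extra altered genes. Analyse the counts with preranked GSEA at weight zero, which escapes this error, and cross-check important hits with camera, since gene permutation ignores correlation. Base acceptance on how that output compares with the generator's record.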